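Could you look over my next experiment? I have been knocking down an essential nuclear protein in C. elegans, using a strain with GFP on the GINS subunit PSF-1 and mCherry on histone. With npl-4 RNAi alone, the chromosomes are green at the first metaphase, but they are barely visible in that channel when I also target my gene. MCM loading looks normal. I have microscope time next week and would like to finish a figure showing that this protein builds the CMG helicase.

Your figure could label an activator as an assembly factor. SLD-2 depletion also leaves little mitotic CMG, although GINS is recruited in S phase. Inactive CMG may be less stable, but that is unproven. Normal MCM loading fits either defect, so spend next week watching initiation itself.

1. Deplete your protein without npl-4 RNAi. Include untreated embryos, cdc-45 RNAi for failed assembly, and an mcm-10 deletion for delayed activation.
2. Record the female pronucleus, beside the polar body, from the end of meiosis II through decondensation. This timing matters most, and pronuclear migration is too late. Unwinding drives rapid decondensation, so either defect keeps the chromosomes compact and makes bound proteins easy to see.
3. Time decondensation and compare chromosomal with nucleoplasmic GINS, taking thresholds from the controls.
4. A delay without chromosomal GINS indicates failed assembly, provided licensing and nuclear GINS are normal. A delay with persistent GINS suggests failed activation, so confirm that CDC-45 is present.
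5. Support an activation call with further tests. A short EdU pulse should show reduced synthesis, though assembly defects do this too. A strong block should give no TIM-1 accumulation and few RPA foci, whereas rnr-1 RNAi produces foci. Test whether your protein needs CDC-45 or GINS to bind chromatin, as known activators do. You may have to delay activation to see it bind.
6. If nothing changes, consider weak depletion or redundancy. Tag the endogenous gene with GFP, use GFP RNAi, verify signal loss, and move reporters to mCherry, which may partly impair CDC-45. Repeat in mcm-10 deletion worms, looking for a longer delay with CMG still accumulating. Follow the AB cell, where segregation may first fail.

The readout depends on replication starting on condensed chromosomes. If your protein proves essential for assembly, any additional role in activation will remain hidden.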